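Reading hastily, I would call the yeast complex CORVET inactive when it fails to link artificial vesicles that its relative HOPS links readily. In fact, the HOPS recipe supplies too little of the lipid PI3P, and CORVET needs roughly five to ten times more. I take from this that conditions sufficient for the easiest subject can hide a real capacity in another.

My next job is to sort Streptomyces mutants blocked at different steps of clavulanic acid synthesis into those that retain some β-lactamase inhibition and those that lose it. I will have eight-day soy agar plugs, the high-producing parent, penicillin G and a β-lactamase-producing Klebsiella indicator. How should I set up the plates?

The parent is my HOPS, able to show that the assay works but not that it suits the mutants. Any mutant with residual activity could, like CORVET, look dead, and I would wrongly call its gene indispensable for inhibition. The analogy doesn't tell me what to increase. In this assay it happens to be penicillin, probably because a partly disabled enzyme can clear a small dose but not a large one.

The conventional 6 µg/mL can miss weak activity visible at 60, so I will test each mutant at 0, 6 and 60 µg/mL, after checking that the lawn stays confluent. A zone only at 60 will count as candidate residual inhibition, to be confirmed with nitrocefin. Since strains making no clavulanic acid can still give zones, I will test for that compound separately by HPLC.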